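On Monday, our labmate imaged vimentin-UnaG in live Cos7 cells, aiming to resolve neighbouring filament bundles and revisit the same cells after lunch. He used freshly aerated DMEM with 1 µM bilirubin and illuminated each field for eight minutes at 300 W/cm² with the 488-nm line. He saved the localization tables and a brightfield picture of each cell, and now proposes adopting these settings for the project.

The aeration should go. Oxygen shortens UnaG's flashes about fivefold, and this exposure can immobilize unprotected cells without changing their appearance. He should keep the bilirubin and add 560 µg/mL glucose oxidase and 400 µg/mL catalase just before imaging, in phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES at pH 8. Molecules will keep blinking and yield more photons, and Cos7 cells should survive beyond three hours. Because survival does not prove normal physiology, he should restore growth medium and compare intracellular movement with unilluminated cells.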